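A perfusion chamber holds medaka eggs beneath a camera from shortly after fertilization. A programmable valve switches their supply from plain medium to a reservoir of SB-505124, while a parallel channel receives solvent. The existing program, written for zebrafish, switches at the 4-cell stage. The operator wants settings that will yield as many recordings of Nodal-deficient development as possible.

Usable recordings equal eggs loaded, times the fraction remaining intact, times the fraction of those showing defects. Exposure before the blastula stage makes medaka disintegrate, so the inherited program sacrifices the first fraction. Switching at gastrulation sacrifices the second, because Nodal has already acted. It follows that the valve should open when the camera shows blastulae. Supply 7.5 µM thereafter (37.5 µL of 10 mM stock per 50 mL) to obtain somite loss, severe neural malformation and frequent cyclopia. Neither fraction is well characterized, so measure both in your chamber.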